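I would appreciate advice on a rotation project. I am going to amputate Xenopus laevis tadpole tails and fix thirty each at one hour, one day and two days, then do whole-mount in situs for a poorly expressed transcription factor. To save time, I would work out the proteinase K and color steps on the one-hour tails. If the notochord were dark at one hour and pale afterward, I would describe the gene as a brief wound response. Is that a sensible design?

Change the samples you optimize on. A protocol that stains freshly cut notochord can leave it pale after healing, so poor detection could pass for your brief response. The evidence is qualitative and covers two weakly expressed genes, but the following comparison will tell you about yours.

Fix extra one-day tails, and only then slice the healed tip off half. Take both groups through your ordinary protocol with antisense and sense probes. Add one-hour tails to show that the run worked.

Should you need stronger conditions, a combination that detects those two transcripts at one and two days is 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and 24 hours in BM Purple with levamisole. Which steps are essential is unknown. Start the enzyme at the conventional 10 µg/mL at room temperature, tune on healed tails, and treat sense controls identically.

Count staining that also appears with sense as background. If both groups are faint, develop longer before weighing low expression or a true decline. If both stain specifically, keep your protocol. If only recut tails do, open or further permeabilize the whole series.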